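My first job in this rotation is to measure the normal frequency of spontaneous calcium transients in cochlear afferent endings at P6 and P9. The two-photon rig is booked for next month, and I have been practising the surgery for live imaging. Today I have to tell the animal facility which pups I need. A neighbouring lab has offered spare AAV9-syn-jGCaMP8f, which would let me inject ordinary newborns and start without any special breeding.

I should request Snap25-GCaMP6s pups, even if that delays the booking. NeuroD1-Cre with Cre-dependent GCaMP6f would also serve. The free virus is appealing, but a faster sensor helps little if each ending contains too little of it. Faint events would blend into the noise, and I could lose about nine in ten of those I would otherwise count. That would defeat a project whose whole result is a frequency.

At the rig, I must leave the duct membranes intact and film both sides of the hair cells for at least five minutes. Then I will correct movement, outline the endings and express fluorescence as fractional change from baseline. A peak counts if it tops twice the trace's standard deviation and spans over 200 ms at half height. Pooling each hair cell's endings and merging peaks within one second should give one or two events a minute.

The case for blaming expression is still indirect. I will therefore graph frequency against brightness and noise at each age before believing any developmental difference.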